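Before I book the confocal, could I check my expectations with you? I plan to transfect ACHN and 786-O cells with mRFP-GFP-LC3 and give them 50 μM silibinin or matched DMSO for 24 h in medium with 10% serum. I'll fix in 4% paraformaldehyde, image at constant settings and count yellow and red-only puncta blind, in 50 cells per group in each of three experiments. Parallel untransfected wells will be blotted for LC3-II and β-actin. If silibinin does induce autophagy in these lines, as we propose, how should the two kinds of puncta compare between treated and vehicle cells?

You should see more yellow and more red-only puncta per cell with silibinin in both lines, with the red-only increase being the telling one.

Yellow puncta are autophagosomes that haven't yet acidified. After fusion with lysosomes, GFP is quenched while mRFP persists, so greater flux adds red-only autolysosomes. Could blocked clearance fool you at a single time point? It could on the blot, since LC3-II can rise either way, but your reporter separates the two. A block in fusion or acidification would pile up yellow puncta while red-only ones stayed level or fell. I'd book the confocal and compare both counts with vehicle, using the three experiment means as your replicates.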